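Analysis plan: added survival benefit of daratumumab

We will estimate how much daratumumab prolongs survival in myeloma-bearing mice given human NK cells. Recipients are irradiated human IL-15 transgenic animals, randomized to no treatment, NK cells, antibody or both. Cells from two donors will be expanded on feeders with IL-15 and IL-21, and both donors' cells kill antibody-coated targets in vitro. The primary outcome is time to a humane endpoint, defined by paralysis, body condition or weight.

The survival comparison requires NK cells that have been rested before injection. Cells kept in cytokines until harvest remain activated after washing and can cause donor-dependent, sometimes drastic weight loss within two days. Any resulting removals would fall only in the NK arms and distort our measure of tumor control.

Each fourteen-day expansion will therefore be washed and cultured for another 48 hours in cytokine-free RPMI with 10% serum, at one million cells per mL. Release requires reduced CD69 with preserved viability, CD16, NKp46 and NKG2D. Mice will receive ten million washed cells intravenously.

Resting appears to preserve antibody-dependent killing, but its reliability across donors is unknown. An irradiated pilot for each donor must show steady daily weights, little or no plasma human IFN-γ, and NK persistence at three weeks. Failure will prompt a four-day rest or a replacement donor.

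We will compare combination with NK-only treatment by Cox regression stratified by donor, retaining and reporting all early removals. Because mouse myeloid cells also engage antibody, attributing the benefit to human NK cells will require Fcγ receptor knockout IL-15 hosts.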